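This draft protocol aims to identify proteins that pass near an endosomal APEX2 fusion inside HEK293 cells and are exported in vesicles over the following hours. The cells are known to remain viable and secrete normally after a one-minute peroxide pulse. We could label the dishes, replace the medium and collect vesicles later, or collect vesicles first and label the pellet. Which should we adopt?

Peroxide injury is the obvious concern, but your cells tolerate the pulse. The first option also resembles a known trap, in which particles already dispersed in culture fluid escape detectable labelling, probably through dilution. Secreted vesicles then give a blank lane despite containing APEX2.

For that to happen, the reaction must be needed after release. Your proteins acquire their biotin inside cells, where dish labelling works, and the covalent tag leaves with them. Labelling a pellet would report neighbours after export, which is a different question. Adopt the first option.

1. Give the cells 500 µM biotin-phenol for 30 minutes, then 1 mM H2O2 for one minute.
2. Quench, wash and add fresh medium with vesicle-depleted serum.
3. Collect the medium after the chase, isolate and lyse the vesicles, and capture the tagged proteins on streptavidin.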